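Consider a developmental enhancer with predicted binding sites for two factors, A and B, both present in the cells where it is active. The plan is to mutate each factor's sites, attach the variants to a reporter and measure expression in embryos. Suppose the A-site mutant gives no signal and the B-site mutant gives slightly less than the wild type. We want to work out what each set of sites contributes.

Begin with two ways an enhancer could generate these readings.

In the first, the A sites supply essential activation and the B sites add a little more. Losing A silences the reporter, and losing B trims it.

In the second, activation comes from elsewhere in the enhancer, B can repress, and the sequences at the A sites prevent it from doing so. Losing A releases B and silences the reporter. Losing B relieves almost nothing, since B was already held in check.

Both arrangements fit the single mutants, so measuring those more precisely will not choose between them. Their predictions part when both sets of sites are gone. The first enhancer stays silent, while the second turns back on because the released repressor has nowhere to bind.

The second arrangement, counter-repression, operates in Drosophila embryo reporters of the even-skipped stripe 2+7 enhancer. Stripe 2 is lost without the predicted Caudal sites, slightly reduced without the Hunchback sites, and present again without both. How widely it applies elsewhere is not established.

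Now allow a third arrangement, in which A activates and B represses regardless of A. Removing B might rescue here too, but it would also raise expression with A intact. We therefore need two comparisons, and the procedure follows.

1. Choose as B a factor present in the same cells and known to repress elsewhere.
2. At a single genomic insertion site, measure the wild type (W), the A-site mutant (a), the B-site mutant (b) and the double (ab).
3. Check for rescue, meaning ab > a.
4. Check that the B mutation alone gives no increase, meaning b ≤ W.

Failure at step 3 leaves activation or another repressor open, so the A sites remain simply "required." When both conditions hold, conclude that the sequences at the A sites block repression through the B sites.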